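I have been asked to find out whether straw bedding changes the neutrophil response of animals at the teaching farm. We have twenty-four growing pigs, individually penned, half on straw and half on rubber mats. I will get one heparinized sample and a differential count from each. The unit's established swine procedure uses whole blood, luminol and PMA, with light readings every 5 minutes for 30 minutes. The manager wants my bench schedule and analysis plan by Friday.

My first question is whether half an hour will contain the peak. A recording falls short when its length is borrowed from a faster-responding species. Horse whole blood with about 0.9 µM PMA at 37.5 °C appears to peak at around 50–60 minutes and needs at least 90 minutes of readings. Stopping at 30 would make a slow horse look like a weak responder.

These animals are pigs, however, and I am using a procedure established for pigs. Their response peaks at about 10–15 minutes, so the usual window covers the rise and the downturn. I will keep it and work as follows.

1. Before sampling, I will name the comparison of whole neutrophil-corrected curves as my primary analysis.
2. I will stagger the bleeds so that each assay starts within 30 minutes of collection, with both bedding groups in every batch. Each neutrophil count will come from the same draw as the assay.
3. I will combine blood, luminol and PMA in the procedure's usual amounts, and prepare a matching tube with buffer in place of PMA.
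4. I will keep the tubes dark at the specified temperature and read them every 5 minutes through minute 30.
5. I will plot the curves as routine quality control, looking for a rise and fall in the stimulated tubes and low signals in the controls.
6. I will divide every reading by that pig's neutrophil count, since having more cells also produces more light.
7. I will fit bedding, time as a factor and their interaction in a mixed model, with a random intercept per pig and autoregressive errors. If ages differ, I will use AIC to decide whether to include age.
8. I will report peak height and area as secondary summaries, remembering that they carry much the same information.

I can book the luminometer in ordinary half-hour runs.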